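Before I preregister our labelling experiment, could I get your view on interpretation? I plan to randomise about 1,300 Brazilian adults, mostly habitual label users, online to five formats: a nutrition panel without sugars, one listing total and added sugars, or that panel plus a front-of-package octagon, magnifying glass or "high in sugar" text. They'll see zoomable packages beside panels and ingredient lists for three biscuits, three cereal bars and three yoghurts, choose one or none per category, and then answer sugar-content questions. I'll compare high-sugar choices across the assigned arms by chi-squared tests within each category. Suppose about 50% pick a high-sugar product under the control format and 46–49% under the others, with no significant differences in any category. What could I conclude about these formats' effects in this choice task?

A label on screen can be overlooked, which might seem to dilute its effect. However, attracting attention is part of a format's job, so comparing assigned arms measures the relevant effect. Shrinking a 15-point effect to three would also require four-fifths of participants to miss the label, which is unlikely among habitual label users inspecting zoomable packages. Excluding those who missed it would break randomisation.

The accompanying ingredient lists also reveal sugar to controls, potentially leaving less for labels to add, but that is part of the comparison being tested. The sugar questions follow the choices and so cannot prime them.

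Precision sets the real limit. With about 260 people per arm, each difference from control has a 95% interval of roughly ±9 percentage points, and 80% power requires a difference near 12 points.

The supported conclusion is that none of the formats detectably reduced high-sugar choices in this task and sample, and large effects are unlikely. Modest benefits remain possible, since a four-point reduction is compatible with roughly 13 points fewer to five more. Preregister the analysis by assigned arm and report those intervals, without claiming equivalence or extending the result to real shopping.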